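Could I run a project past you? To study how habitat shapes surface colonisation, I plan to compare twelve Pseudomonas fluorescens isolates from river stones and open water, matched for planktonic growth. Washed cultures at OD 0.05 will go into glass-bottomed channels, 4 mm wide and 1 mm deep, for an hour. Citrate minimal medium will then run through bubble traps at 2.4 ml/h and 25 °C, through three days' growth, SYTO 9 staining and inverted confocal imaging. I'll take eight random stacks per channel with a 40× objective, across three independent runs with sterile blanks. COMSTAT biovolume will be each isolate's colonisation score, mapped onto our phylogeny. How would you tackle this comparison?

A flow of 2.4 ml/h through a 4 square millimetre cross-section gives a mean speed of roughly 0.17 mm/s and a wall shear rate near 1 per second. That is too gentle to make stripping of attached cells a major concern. But is it strong enough to remove cells that are not attached? The wall stress is only about a millipascal, and a micrometre above the glass the liquid moves at about a micrometre per second. The bulk medium can be renewed every few minutes while settled cells and clumps stay on the floor and keep growing. That floor is the surface you image, and the flow never rises between inoculation and microscopy.

SYTO 9 stains loose and attached cells alike, and COMSTAT adds them together. For a firm coloniser the extra may be slight, but for a poor one it could be much of the score. An open-water isolate that clumps and sinks could then resemble a stone isolate that adheres. Sterile blanks cannot show this, and three runs would repeat the bias. Its size is uncertain, but it could shrink the habitat difference or reorder isolates on the phylogeny.

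I would add one step, a flush before staining. On spare channels of a strongly adhering isolate, raise the flow stepwise until drifting cells disappear and retained material levels off without established structures tearing away. Apply that rate and duration to every channel with the same medium at 25 °C, viewing fields by transmitted light before and after to record fragile growth that is lost. Then return to 2.4 ml/h, stain, and use retained biovolume as the score.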